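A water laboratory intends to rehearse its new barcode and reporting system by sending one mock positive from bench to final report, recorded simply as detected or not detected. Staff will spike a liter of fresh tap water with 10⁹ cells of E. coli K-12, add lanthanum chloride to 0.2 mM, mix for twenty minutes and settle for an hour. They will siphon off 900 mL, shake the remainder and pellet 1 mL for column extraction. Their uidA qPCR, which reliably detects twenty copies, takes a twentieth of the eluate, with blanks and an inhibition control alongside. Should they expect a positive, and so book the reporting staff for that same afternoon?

A billion cells in a liter gives a million per milliliter before any concentration. If the lanthanum floc carries them all down, the remaining 100 mL holds ten million per milliliter. Pelleting 1 mL and testing a twentieth of the eluate then puts about 500,000 copies of uidA, which K-12 carries, into the reaction. That is 25,000 times the reliable detection level.

Where could they be lost? The floc might form poorly if the water is low in carbonate and phosphate, leaving most cells to go out through the siphon. Even with no settling at all, though, the retained water still has a million cells per milliliter, the centrifuge collects them, and the reaction nominally receives 50,000 copies. Shaking the remainder prevents the sample from missing the sediment.

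Fresh tap water probably carries residual chlorine, which could kill the cells during those eighty minutes. But qPCR doesn't require viability, and killed cells generally still pellet. Chlorine also damages DNA, yet a short amplicon survives far longer than the ability to grow, and I would not expect an ordinary residual to erase a margin of several thousandfold.

The pellet also brings lanthanum into the extraction, where the precipitate could bind released DNA and keep it off the column. That is the least predictable loss, and an inhibition control would not reveal it. Still, only about two micromoles come through at most, and with good flocculation, recovering just one copy in a thousand would leave 500 in the reaction. Such a loss would ruin a quantitative recovery estimate but would still read as detected. Most soluble carryover should wash through the column, while the inhibition control and blanks cover interference and contamination in the final reaction.

Mixing, settling, extraction and amplification should take roughly four to five hours, so a morning start fits the schedule. They should expect a positive, run the rehearsal as written and book the reporting staff for that afternoon.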